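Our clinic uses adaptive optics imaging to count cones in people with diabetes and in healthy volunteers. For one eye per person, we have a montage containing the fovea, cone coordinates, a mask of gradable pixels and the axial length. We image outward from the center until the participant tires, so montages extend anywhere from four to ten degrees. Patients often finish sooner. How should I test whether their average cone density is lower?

Cone density falls steeply away from the fovea, so a session that ends early omits the sparsest retina and yields a higher montage average. Your patients could therefore have lost cones and still appear normal. Everyone needs to be measured over identical retinal locations.

Convert the montages to millimeters using axial length, center them on the fovea, and mirror left eyes so that nasal and temporal sides match. Intersect the gradable masks of all participants, patients and volunteers together. Leave vessel shadows and unresolved central cones as missing data, never as zeros. Then count each person's cones within the intersection, divide by its area, and compare the groups with one number per person. Raw totals would mostly tell you who sat longest.

To see how much coverage matters in your data, subtract each mask's area from the area of their union and compare that shortfall between groups. Present both the full-montage and restricted densities. The restricted result will reach roughly four degrees at most, and it cannot establish whether cones are lost farther out.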